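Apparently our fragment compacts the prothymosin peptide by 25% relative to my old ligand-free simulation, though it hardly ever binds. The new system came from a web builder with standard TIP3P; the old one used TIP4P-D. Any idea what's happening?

The water model is almost certainly responsible. Standard TIP3P makes disordered proteins too compact with most force fields, whereas TIP4P-D was designed to correct this by strengthening dispersion interactions with water. That can easily account for 25%, which would be hard to get from a fragment that hardly binds.

I'd work through it in this order:

1. Split the new trajectory into bound and unbound frames, using a heavy-atom contact cutoff of about 4.5 Å. If the peptide stays just as compact long after the fragment leaves, the setup is the likely cause. This needs no new simulation.

2. Compare the remaining inputs. The builder may also have changed the protein force field, termini, protonation states or ions. Prothymosin is extremely acidic, so adding 150 mM salt to a previously counterion-only system could compact it appreciably. Check the box too, since builders size it around the starting structure and an expanded chain may meet its periodic image.

3. Rebuild the fragment system with the old force field, TIP4P-D, ion parameters, salt concentration and run settings, using compatible fragment parameters. Resolvate and re-equilibrate, because the four-site water needs new coordinates as well as a new topology.

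4. Run at least three independent simulations with and without the fragment, starting from different conformations. About 1 μs each is a reasonable start, extended until the Rg distributions agree between repeats. Take uncertainties from those repeats, since neighbouring frames are correlated.

For direct confirmation, remove the fragment from the builder system and run it in TIP3P. If it is equally compact, the fragment isn't needed to explain the result. I'd still use TIP4P-D for the real comparison, checking the ligand-free size against SAXS or FRET data if your construct has any.

If compaction survives the matched comparison, look for fragment aggregation or incomplete sampling, and try REST2 if the repeats disagree. For now, don't report the 25% as a fragment effect.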